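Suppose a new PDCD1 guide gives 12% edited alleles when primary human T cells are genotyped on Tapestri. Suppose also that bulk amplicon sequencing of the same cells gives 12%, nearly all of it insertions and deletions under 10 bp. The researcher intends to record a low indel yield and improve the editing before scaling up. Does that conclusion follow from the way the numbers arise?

The telling detail is that bulk gives the same low rate with hardly any long deletions.

Each assay divides edited alleles by all alleles counted. Write the bulk rate as S + L, for small indels and long deletions, and the single-cell rate as S′ + L′. If the small-indel fractions agree, the gap is L − L′.

That gap is substantial at a PDCD1 site rich in long deletions in primary human T cells, where Tapestri shows fewer deletions beyond about 40 bp than bulk does. Comparing indel-length histograms from one pool displays these terms separately, which is why it should precede a large run at such a target. Setting L′ to zero leaves S, the uncalibrated planning figure to use until then. A low Tapestri rate alone would not prove poor editing there.

Here L is nearly zero, so S is about 12%, and Tapestri returns that same value. There is no gap to explain. The researcher should record the low indel yield and get on with improving the editing.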